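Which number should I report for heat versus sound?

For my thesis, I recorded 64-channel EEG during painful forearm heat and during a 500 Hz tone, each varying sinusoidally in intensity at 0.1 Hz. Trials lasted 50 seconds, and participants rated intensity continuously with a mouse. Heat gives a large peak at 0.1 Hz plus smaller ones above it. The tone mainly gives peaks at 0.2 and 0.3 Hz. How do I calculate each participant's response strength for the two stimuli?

Most people would start by summing 0.1, 0.2 and 0.3 Hz, and would conclude that both stimuli drive a slow response. However, continuous rating can produce those upper peaks while scarcely affecting the fundamental. Your tone total could be mostly the mouse task. Report 0.1 Hz alone unless a control supports more.

1. Record the same stimuli without rating if you can. For all runs, keep the high-pass cutoff at roughly 0.02 Hz or less.
2. Examine the time courses for deflections of about 0.5 to 2 seconds, particularly as the tone gets louder. Repeated every cycle, they make spectral peaks even without a slow oscillation.
3. Remove them with the same settings everywhere. Let x be a trial and m its 0.5-second moving mean. Run m through a 2-second median filter and then a Gaussian with a full width at half maximum of 1 second, giving g. Work with x − m + g. Tune the windows if necessary, staying far below the cycle length.
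4. At a preselected cluster, such as average-referenced Cz and its neighbors, Fourier transform the five complete cycles. Average log power over trials and call it L.
5. Your unpadded spacing is 0.02 Hz, so each person's score is L(0.10) − [L(0.08) + L(0.12)]/2.
6. Get phase coherence, |mean(exp(iφ))|, from the trial phases at 0.1 Hz. For each stimulus, test coherence against random phases and test the group's scores against zero.
7. Contrast rated and unrated runs at each frequency. Count only harmonics that remain in the unrated runs, using their values there.

Heat will probably hold up, whereas the tone may show no reliable fundamental. Report that outcome without swapping in harmonics. It would not prove that slow sound never entrains the brain.

If you cannot collect unrated runs, show the harmonics separately as possibly task-related. Call the fundamental provisional as well, because too little is known to assume that rating never alters it.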